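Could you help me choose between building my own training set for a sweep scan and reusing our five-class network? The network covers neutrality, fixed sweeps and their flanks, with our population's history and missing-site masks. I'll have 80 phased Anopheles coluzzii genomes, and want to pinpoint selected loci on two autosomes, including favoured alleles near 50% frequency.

Gaps in coverage would be most people's concern, but your masks are already in the training. However, you want to find a version of the signal on which the tool was never validated, and recognition often fails to carry over. A kit for the human hormone gastrin can likewise miss elevations in mice, possibly because it binds their version poorly.

Your untested version is the half-finished sweep, and you could discard true targets as hitchhikers. Five-class networks can call partial hard sweeps mostly linked, and rarely soft, however well centred, probably because they resemble completed sweeps' flanks.

So build your own, adding partial hard, partial soft and a linked class for each. Use roughly 2,000 simulations per class, with final frequencies of 0.20–0.99. Not every lab sees this effect, so test both networks on held-out simulations. Look for recovery of most partial hard sweeps with little loss elsewhere.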